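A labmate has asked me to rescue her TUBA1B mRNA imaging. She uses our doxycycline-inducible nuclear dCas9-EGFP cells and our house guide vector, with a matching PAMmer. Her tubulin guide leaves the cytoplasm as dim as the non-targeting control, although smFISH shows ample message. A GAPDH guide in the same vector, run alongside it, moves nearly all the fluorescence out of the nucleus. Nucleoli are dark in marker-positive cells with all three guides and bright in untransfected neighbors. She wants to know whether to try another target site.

The nucleoli go dark with her tubulin guide, which indicates that the dCas9 is being loaded. Had they stayed bright, I would have suspected too little guide for the protein, as happens with one U6 cassette in a CMV line. That calls for three to six cassettes and less dCas9 before any spacer redesign. Here the nucleolar pool clears, and the GAPDH wells show that this vector and induction level support labeling. More copies are unlikely to help, so I agree with trying another site.

1. I will check her spacer and PAMmer against the transcript expressed in these cells. The orientation could be wrong, or the site could lie beyond the polyadenylation site they use.

2. I will choose a few other sites in the 3′ UTR, avoiding strong predicted structure and close matches to other tubulin genes. Each gets its own PAMmer.

3. I will clone them into the house vector, verify the inserts and leave the doxycycline schedule alone.

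4. I will transfect each pair beside the original guide, the GAPDH positive control and the non-targeting control, then take pictures about 24 hours later.

5. Using around 100 marker-positive cells for each, I will rank candidates by (mean cytoplasmic intensity − background)/(mean nuclear intensity − background). A useful site must clearly exceed the non-targeting value.

6. Since leaving the nucleus does not identify the bound RNA, I will compare the best candidate with TUBA1B smFISH and see whether a PAM-proximal mismatch reduces its signal. I will also make sure that the target's RNA and protein amounts are unaffected.

Nucleolar brightness is only an indirect measure of loading, so I will look at it again with each new guide and keep the positive control in every run.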